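When two materials absorb or emit at one wavelength, changes in either are attributed to whichever the experimenter has in mind. Bacteria grown in dark wood hydrolysate can bleach it, probably by degrading its components. The lost colour cancels some of their turbidity, so a growing culture may appear static, even against an uninoculated blank.

The error can also run upward. When selenite and a thiol destroy the nitric oxide donor S-nitrosoglutathione, secondary products can restore some of its ultraviolet absorbance, making a finished reaction appear stalled. In neither case is the background a constant that one blank could remove.

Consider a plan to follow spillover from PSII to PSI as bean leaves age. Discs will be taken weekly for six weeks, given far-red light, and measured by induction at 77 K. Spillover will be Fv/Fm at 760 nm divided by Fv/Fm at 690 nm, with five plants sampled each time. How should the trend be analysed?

Any trend rests on a fixed wavelength read in changing material, where a drifting background can pass for a drifting target. PSI emission corresponds to the turbidity or the donor, and direct PSII emission to the colour or the products. It raises every spillover estimate. If ageing also shifts the balance of the photosystems, it could create a slope or conceal one. A culture supplies its own blank once centrifuged, but a leaf's background has to be modelled.

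At 77 K, leaf PSII emission forms a long, even tail reaching beyond the PSI band. Its share is smallest near 750 nm, and is about 10–20% of Fm at 760 nm. At each age, therefore, measure R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm, along with the Fm spectrum. Fit R = γR690 + (1 − γ)RI, where RI is the pure PSI value and the PSII share γ is (a + bλ)/Fm. At the minimum of R, calculate S = (R/R690 − γ)/(1 − γ). Analyse S against age, showing also its range for γ from 0 to 0.20.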